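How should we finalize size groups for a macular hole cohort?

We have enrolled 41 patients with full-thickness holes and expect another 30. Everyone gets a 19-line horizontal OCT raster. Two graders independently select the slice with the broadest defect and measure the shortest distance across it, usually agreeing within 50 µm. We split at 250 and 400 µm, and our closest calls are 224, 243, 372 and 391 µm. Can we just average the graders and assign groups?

All four close calls probably belong in the next group up. Minimum linear diameter is the narrowest gap in the hole's widest meridian. Many holes are oval, and about three times out of four that meridian is not horizontal. Your graders are reading the same undersized cuts, so averaging preserves the error. Extra raster lines would help you hit the center but would still miss the long axis.

For new patients, keep the raster and add the following.

1. Take about 24 radial sections, centered manually on the hole, with a fixation target for the fellow eye. Reject decentered scans, which can exaggerate ovality.
2. Switch to the 1:1 µm display and find the meridian where the hole is widest.
3. Measure the narrowest gap there, parallel to the pigment epithelium and avoiding any operculum. Use this value as it stands.
4. Divide the gap in the perpendicular section by it. A result near one means the hole is round and direction matters little.

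For the existing 41, treat the readings as approximate lower bounds. Adding 45 to 50 µm gives a rough radial equivalent, so anything within about 40 µm below a cutoff more likely lies above it. A single eye can easily depart from that estimate by 60 µm, so report raw value, scan mode and probable group together. Leave demonstrably round holes alone, and keep raw values where your protocol or a comparison with horizontally measured trials requires them.

The offset has not been widely validated. Calculate your own mean radial-minus-horizontal difference in the new patients and check whether it depends on size. Radial sizing has not been shown to predict surgical outcomes better, either.

Finally, repeat masked readings weeks later, plot differences against means, and double the standard deviation of the differences to get repeatability. Expect around 25 µm for experts, up to 60 µm for trainees and 60 to 80 µm between graders.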